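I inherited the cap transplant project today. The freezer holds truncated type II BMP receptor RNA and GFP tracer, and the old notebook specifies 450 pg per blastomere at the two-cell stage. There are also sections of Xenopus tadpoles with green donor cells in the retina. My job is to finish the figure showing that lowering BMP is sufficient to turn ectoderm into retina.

What would justify "sufficient"? I need Activin/Nodal signaling intact. This construct can knock down Smad2 activity with BMP only partly inhibited, and that combination encourages retina, so the green cells fit either explanation.

Before grafting, I'll inject 0, 30, 60, 125, 250 and 450 pg per cell and collect at stage 15. I'll probe phospho-Smad2 beside phospho-Smad1/5/8, normalize each to loading and then to sibling controls, and check total Smads. An empty control lane would tell me nothing, so I need phosphatase inhibitors and up to 75 µg of protein.

Once phospho-Smad2 drops below normal scatter, I've gone too high. I'll take the best BMP suppression short of that point. Perhaps every active dose fails, and then I must replace the construct or retitle the figure as dual inhibition. Published findings are inconsistent, so I want three clutches of my own.

I won't export this recipe untested, either. Keeping both pathways blocked can repress eye-field genes in adherent human embryonic stem cells. Any other system gets a comparison with and without Activin/Nodal inhibition.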